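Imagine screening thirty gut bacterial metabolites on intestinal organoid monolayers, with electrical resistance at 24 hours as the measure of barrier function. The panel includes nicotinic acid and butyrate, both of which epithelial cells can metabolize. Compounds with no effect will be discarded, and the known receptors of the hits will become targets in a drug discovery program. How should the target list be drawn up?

One early reading can miss compounds that cells must first convert. In mouse macrophages, kynurenine needs both conversion and about three extra days to act, in my judgment through its product quinolinate. Organoids might show similar delays. For metabolizable compounds, measure conversion, time a later reading accordingly, and test the product alongside. Then block the relevant enzyme, confirming reduced product and intact viability. If the precursor fails while the product works, the effect depends on conversion. Retest these compounds before discarding them, and list their receptors only when activity survives the block.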